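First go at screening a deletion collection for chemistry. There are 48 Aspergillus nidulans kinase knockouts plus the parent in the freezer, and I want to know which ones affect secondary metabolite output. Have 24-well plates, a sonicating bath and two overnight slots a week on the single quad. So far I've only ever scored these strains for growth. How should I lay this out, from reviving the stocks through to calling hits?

I'd screen everything on one solid medium in three independent rounds, then retest the hits. Revive the strains on glucose minimal medium with the supplements their markers need, using the same supplements throughout. Ideally, your control should match the knockouts for markers and veA allele. Harvest fresh spores, starting slow growers early.

First run six parent wells through the whole method to check signal and scatter. Use 1 mL of agar and about 10,000 spores per well, and incubate for five days at 37 °C in the dark. Each round fits on three plates, each holding 16 mutants, four parents and two blanks, with positions reshuffled between rounds. Keep the plates humid and move them gently, because spores travel.

Photograph them, transfer each well's contents to a tube, and sonicate for 30 minutes in 1.5 mL of ethyl acetate with 1 percent formic acid. Dry 1 mL, redissolve in 300 µL of methanol and filter. A 12 minute C18 method, scanning m/z 100 to 1000 in both polarities if possible, fits one round into a night. Randomise the order and inject a pooled extract every ten samples.

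Compare peak areas, including sterigmatocystin, austinol and dehydroaustinol, with parents on the same plate. Call hits at a twofold change in all three rounds, beyond the parent's scatter. Flag poor growers separately, then confirm hits on full plates, normalised to biomass, and verify their deletions by PCR.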